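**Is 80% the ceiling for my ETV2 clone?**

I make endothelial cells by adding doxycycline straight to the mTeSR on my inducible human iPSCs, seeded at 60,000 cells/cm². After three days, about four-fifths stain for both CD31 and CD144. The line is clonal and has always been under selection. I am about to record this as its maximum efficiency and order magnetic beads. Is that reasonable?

**Best answer**

Calling that the maximum would blame the clone for a limit that may belong to the medium. Your purity is about what to expect in mTeSR, whereas plain DMEM/F12 on a dense monolayer can reach 95% or so without beads.

Raise your seeding to 100,000–300,000 cells/cm² on Matrigel, using mTeSR with ROCK inhibitor overnight. Then feed the nearly confluent cells only DMEM/F12 and 1 µg/mL doxycycline for three days.

Read the bottle carefully. Insulin alone lowers purity, and Advanced DMEM/F12 contains it. LaSR, which uses that base, can do far worse than mTeSR. Since mTeSR also has insulin, that cannot be the whole explanation.

You will lose cells during induction. Regain them by replating on day 3 at about 30,000 cells/cm² on collagen IV, in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

Not every lab sees the same benefit, so keep an equally dense mTeSR well and compare day 3 staining before deciding on the beads.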